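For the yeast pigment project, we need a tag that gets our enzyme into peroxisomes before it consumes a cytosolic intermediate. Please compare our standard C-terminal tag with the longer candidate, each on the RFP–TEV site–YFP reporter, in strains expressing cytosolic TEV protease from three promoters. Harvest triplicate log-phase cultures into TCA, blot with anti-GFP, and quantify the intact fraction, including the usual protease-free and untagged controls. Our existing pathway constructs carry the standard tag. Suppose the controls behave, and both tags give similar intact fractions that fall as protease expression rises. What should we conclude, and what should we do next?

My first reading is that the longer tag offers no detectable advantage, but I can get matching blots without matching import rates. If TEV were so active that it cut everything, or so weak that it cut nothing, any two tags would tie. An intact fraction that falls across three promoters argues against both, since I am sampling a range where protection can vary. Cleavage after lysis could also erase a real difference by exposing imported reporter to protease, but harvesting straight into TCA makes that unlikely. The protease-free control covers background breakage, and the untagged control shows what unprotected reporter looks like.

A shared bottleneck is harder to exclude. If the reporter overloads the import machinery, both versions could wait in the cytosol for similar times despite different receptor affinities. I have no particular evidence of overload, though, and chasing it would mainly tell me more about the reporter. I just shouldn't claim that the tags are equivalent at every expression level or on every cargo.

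I have also been assuming that import ends the cutting. Does it? Peroxisomes take in folded proteins, sometimes with their binding partners, so TEV could enter on its substrate and keep working inside. That would erode the intact band for both tags, more so at higher protease levels, and could hide a real difference. TCA cannot undo cleavage that happened in the living cell, and neither control excludes it. I don't know that it occurs, but these blots cannot establish equal import speeds.

Location would preserve the order of events. RFP released in the cytosol has no tag and stays there, while RFP released after import remains in the peroxisome. I'll image the existing strains live, find peroxisomes by YFP, and compare background-subtracted peroxisomal and cytosolic RFP at matched protease levels. The protease-free strains should be punctate and the untagged ones diffuse. I'll leave the choice open until then, and take the tag with the consistently higher ratio into the pigment pathway.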